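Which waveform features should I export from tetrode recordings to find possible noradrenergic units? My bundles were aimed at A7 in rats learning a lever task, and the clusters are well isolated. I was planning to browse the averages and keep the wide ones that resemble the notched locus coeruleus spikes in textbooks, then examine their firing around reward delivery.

Export two times from identically filtered averages, with the main peak pointing up: onset to the zero crossing after the peak (D2), and onset to the subsequent trough (D3). A D3/D2 greater than about 1.7 makes a unit a candidate.

Browsing would miss noradrenergic cells without notches and collect ordinary cells that are merely slow. The quotient removes overall time scale and isolates the telltale lag of the trough.

The number is not established for tetrodes, so plot your ratios and cut only where they separate. Shape cannot prove transmitter identity.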